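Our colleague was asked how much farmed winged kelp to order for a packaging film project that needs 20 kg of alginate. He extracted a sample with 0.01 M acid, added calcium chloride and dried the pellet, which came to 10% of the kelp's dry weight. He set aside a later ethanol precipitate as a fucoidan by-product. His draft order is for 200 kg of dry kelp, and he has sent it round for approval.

The order should wait, because it depends on a pellet whose identity is unknown. After such gentle extraction, calcium can collect mostly non-alginate material, with fucose exceeding mannuronic acid. The project might receive only a few kilograms of alginate, possibly two or less. The shortfall is too poorly characterised to cover with a standard safety margin.

He should hydrolyse weighed portions of both washed, dried precipitates, including an authentic alginate as a recovery control, and quantify the sugars by anion-exchange chromatography. Alginate content is 0.907 times the combined, recovery-corrected mass fractions of mannuronic and guluronic acids. Fucose indicates fucoidan, and an ash measurement will reveal mineral matter. The order then follows:

Dry kelp required = 20 kg ÷ (washed pellet mass per kilogram of dry kelp × alginate content).

Purification losses will raise this further. The supposed by-product needs its own result before it is named or sold, since it may hold alginate that calcium missed.

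If the revised order is unaffordable, he should evaluate acid pretreatment followed by carbonate extraction and reprecipitation, and verify that product's composition.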